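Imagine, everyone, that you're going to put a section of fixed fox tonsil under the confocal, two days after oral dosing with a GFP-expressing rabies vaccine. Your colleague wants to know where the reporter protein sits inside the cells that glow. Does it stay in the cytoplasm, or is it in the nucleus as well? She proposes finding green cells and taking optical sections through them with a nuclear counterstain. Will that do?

It will. If she were counting infected cells, we'd hesitate, because some cells in this tissue contain viral nucleoprotein without detectable GFP, and a green search could miss infection. But her question is about the cells that glow. A cell without green has no fluorescence to locate, so leaving it out costs her nothing.

She should set background using uninfected tonsil, avoid saturating the detector, and compare nuclear with cytoplasmic signal in a plane through the middle of each nucleus. Tell her to go ahead and choose her cells by GFP.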